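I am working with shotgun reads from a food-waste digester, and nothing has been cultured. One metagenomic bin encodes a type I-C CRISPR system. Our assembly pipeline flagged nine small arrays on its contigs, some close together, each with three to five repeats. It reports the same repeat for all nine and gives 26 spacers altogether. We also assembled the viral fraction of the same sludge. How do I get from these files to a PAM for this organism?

Begin by finding out whether those 26 spacers share an end. In a metagenome, just as in an isolate, a finder working from a few repeats can call them too short and attach the leftover bases to each spacer. Nine matching calls do not rule this out, since all nine can contain the same mistake.

About three quarters of the leftover bases will mismatch a real target. If they sit at the 5′ end, they also cover the PAM's position, and taking longer flanks will not help.

1. Pull out each array with its surrounding sequence and confirm that all belong to one repeat family. Set their direction from metatranscriptome reads or a characterized related repeat.

2. Left-justify the unique spacers and record the fraction carrying the majority base at each position. Do the same with them right-justified. Look for several terminal positions in a row that barely vary, and mark where that conservation collapses. A single conserved position does not justify a cut.

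3. Transfer any such block to the repeat beside it. Extend the outermost repeat by the same amount even if it diverges. Check that repeats with spacers on both sides match each other and any known relative. If the ends are diverse and the repeat is full length, keep the original calls.

4. Align the stretches between neighboring arrays on a contig, looking for decayed repeats with missed spacers.

5. Query the viral assembly and plasmid sequences with CRISPR arrays masked. Extend matches across the entire spacer before applying a mismatch limit. Collect ten bases on either side from the spacer-matching strand, deduplicate, and make logos.

A credible motif abuts the protospacer's 5′ end and draws on several independent spacers. Mismatches piled at one end point to a remaining boundary error, and a 3′ motif points to reversed arrays.

Evidence on how often finders make this error is thin, so let step 2 decide for your bin. The PAM stays provisional until interference is shown, for example in a laboratory host expressing the system.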